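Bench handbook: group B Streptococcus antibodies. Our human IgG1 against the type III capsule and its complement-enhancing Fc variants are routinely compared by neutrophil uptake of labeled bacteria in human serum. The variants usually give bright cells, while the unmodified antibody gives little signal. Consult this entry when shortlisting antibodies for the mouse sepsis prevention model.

1. Titrate parent and variants in 2.5% serum from the recipient mouse strain, alongside human serum. That is normally enough for human neutrophils, and human complement alone can underrate the parent.
2. Repeat each antibody in heated serum of each species (56°C, 30 minutes) to show complement dependence.
3. Shortlist from the mouse curves, dividing parent by variant concentration at equal uptake, because the lead may shrink.
4. Test the parent in mice at equal and triple doses, since it may protect. The evidence is limited and pneumococcal, so this checks it for our organism.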